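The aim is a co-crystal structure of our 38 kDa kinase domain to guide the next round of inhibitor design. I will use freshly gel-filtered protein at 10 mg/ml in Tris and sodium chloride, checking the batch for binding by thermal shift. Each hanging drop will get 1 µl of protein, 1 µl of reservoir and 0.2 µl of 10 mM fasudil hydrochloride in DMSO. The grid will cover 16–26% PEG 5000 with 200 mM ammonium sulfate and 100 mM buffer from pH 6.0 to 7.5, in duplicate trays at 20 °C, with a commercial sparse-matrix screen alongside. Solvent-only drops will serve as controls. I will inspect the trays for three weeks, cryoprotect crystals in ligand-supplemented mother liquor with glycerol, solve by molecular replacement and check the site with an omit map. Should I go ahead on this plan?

My drops will start with about 0.9 mM fasudil against 0.12 mM kinase, which should fill the site if affinity is in the low micromolar range or better. The thermal shift will catch a batch that cannot bind. The hydrochloride adds too little acid or chloride to matter, and Tris should only nudge the pH of the more strongly buffered grid. Sulfate may occupy phosphate-binding positions, but it is unlikely to displace an inhibitor at the hinge. Glycerol could wash ligand out during cryoprotection, except that I am supplementing that solution.

The DMSO needs more thought. At 0.2 µl in 2.2 µl, it makes up 9% of the drop, or about 1.3 M. Many kinases tolerate that, but it also lowers the vapour pressure of water, and my reservoirs contain none. I estimate that the PEG, salt and buffer give a reservoir of roughly 1 osmolar, somewhat more at the top of the grid. The drop gets nearly half of that, plus the protein's salt and all the DMSO, bringing it close to 2 osmolar.

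The risk is therefore that water moves into the drops, diluting protein and precipitant when I need them to concentrate. DMSO will gradually escape to the reservoir, and I am unsure how far that would go in three weeks, but I am fairly confident of the initial direction. The sparse-matrix screen would suffer in its weaker conditions too. My solvent-only controls would swell in the same way, so I could mistake trays of clear drops for a protein that will not crystallize. Matching the DMSO in every reservoir would restore the gradient, but fasudil hydrochloride dissolves readily in water at this concentration, so I do not need the solvent at all.

I will make the 10 mM stock in water, give the control drops water to match, and otherwise go ahead as planned.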